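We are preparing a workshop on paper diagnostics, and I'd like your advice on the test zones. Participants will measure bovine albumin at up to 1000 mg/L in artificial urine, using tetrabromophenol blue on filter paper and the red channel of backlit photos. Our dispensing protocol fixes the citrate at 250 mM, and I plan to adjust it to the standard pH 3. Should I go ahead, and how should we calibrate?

Go ahead at pH 3. That setting is a handicap when the albumin is in plain saline, where moving this dye to pH 4 makes the calibration two to three times steeper. Your samples, however, are in artificial urine, which brings its own buffer. With 250 mM citrate at pH 4, it reads falsely high. Using pH 4 would take 500 mM citrate, which your protocol excludes and which still leaves sizeable errors. At pH 3 you get a slope like that in saline.

Deposit the buffer and dye separately and dry the zones. Prepare a blank and standards up to 1000 mg/L in the same artificial urine as the unknowns. Photograph them together under fixed lighting, and fit red value against concentration.

A matching slope doesn't establish accuracy, so include independently spiked samples at 300 and 750 mg/L in your rehearsal. If they come back within the tolerance you need, have participants report concentrations. If they don't, keep the pH 3 zones and have them report approximate bands.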